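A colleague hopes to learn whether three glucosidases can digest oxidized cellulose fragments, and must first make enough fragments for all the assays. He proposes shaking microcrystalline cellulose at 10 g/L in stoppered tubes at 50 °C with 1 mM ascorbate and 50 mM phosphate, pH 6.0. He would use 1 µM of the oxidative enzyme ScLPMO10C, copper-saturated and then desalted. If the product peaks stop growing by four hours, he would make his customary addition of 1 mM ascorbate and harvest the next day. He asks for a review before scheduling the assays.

Another shot of ascorbate is what nearly anyone would try, but it will leave him with essentially the fragments he had at four hours. When ScLPMO10C halts in this mixture, the reducing power is still usable and the cellulose can still be cut. The tube lacks enzyme that works. His overnight wait would provide no extra material for the glucosidases, and he might cut replicates or substrate concentrations needlessly.

I recommend changing that one step. At four hours he should add a further 1 µM ScLPMO10C to the unwashed suspension, for example 10 µL of a 100 µM stock per millilitre. He should then stopper the tubes and continue shaking at 50 °C for 20 hours. Keeping his customary ascorbate as well would be a mistake, because ScLPMO10C gives less product with that pairing than with the protein alone.

The change doubles his enzyme consumption, though the harvest may grow by less than that. He should replace the ascorbate addition with enzyme, quantify the filtered product and divide that amount among the three glucosidases.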